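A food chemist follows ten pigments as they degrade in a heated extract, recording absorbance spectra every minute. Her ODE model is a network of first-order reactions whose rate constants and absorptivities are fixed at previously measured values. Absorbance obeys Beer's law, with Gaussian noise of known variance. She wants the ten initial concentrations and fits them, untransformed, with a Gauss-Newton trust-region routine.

1. Solving each subproblem exactly is customary, but can waste gradient evaluations. When?

With approximate Hessians, exact steps probably follow curvature errors, so steps in the gradient–Newton plane usually yield more successes per evaluation. Findings vary, so compare both from matching starts.

2. Is her Hessian approximate?

No. Her predictions are linear in the initial concentrations, so Gauss-Newton supplies the true Hessian of a quadratic objective.

3. What should she do?

She should use exact steps as usual, confirming that predicted and actual decreases match.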